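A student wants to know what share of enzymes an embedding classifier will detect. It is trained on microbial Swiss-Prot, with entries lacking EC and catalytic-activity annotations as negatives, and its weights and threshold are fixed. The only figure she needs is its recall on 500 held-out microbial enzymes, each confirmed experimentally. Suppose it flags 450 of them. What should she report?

A protein can lack enzyme annotations and still be a catalyst. Only about 60% of well-annotated microbial Swiss-Prot proteins selected for that lack have support for a noncatalytic role.

**1. When does this complicate an evaluation?**

It matters when positive calls on those proteins are read as errors on true nonenzymes. Some of the entries have current annotations indicating catalysis, so before interpreting a false-positive rate, you would grade the negatives by their evidence and compare predictions across grades.

**2. Which proteins enter the student's calculation?**

Only the confirmed enzymes do. Recall is true positives divided by the sum of true positives and false negatives, and both counts come from proteins with demonstrated activity. The training negatives helped shape the classifier, but it is now fixed, and regrading them would change none of its calls.

**3. What is the result, and how should it be read?**

Recall would be 450/500, or 90%, and the other 50 proteins would be real misses. She should report 90% recall on held-out, confirmed microbial enzymes in the ordinary way.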